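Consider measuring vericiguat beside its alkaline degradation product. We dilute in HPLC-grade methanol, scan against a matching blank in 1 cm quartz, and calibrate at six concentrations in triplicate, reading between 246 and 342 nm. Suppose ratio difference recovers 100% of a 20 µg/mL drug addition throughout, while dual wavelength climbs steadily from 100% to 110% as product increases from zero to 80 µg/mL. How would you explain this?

I notice that the error is zero without degradation product and grows steadily with it, so I am looking for a signal that follows the product. Dual wavelength removes that signal only if the product absorbs equally at both chosen wavelengths. Any remaining difference is counted as vericiguat.

How much mismatch would I need? A recovery of 110% means an extra 2 µg/mL of apparent drug from 80 µg/mL of product. The product's absorbance difference therefore needs to be only 2.5% of the drug's at equal concentration, which is plausible if one wavelength sits slightly off on a sloping band. Ratio difference instead divides by the product's spectrum, turning its contribution into a constant that subtracts away without requiring equal absorbances.

Could the methanol be responsible, since ultraviolet background can vary between suppliers? The matching blank removes that background, and the standards share the solvent. To explain this trend, a solvent error would have to vanish with pure drug, grow with product and spare the ratio calculation. That is very unlikely for HPLC-grade methanol, which absorbs little at 246 to 342 nm.

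I would explain the result as incomplete cancellation of the product at the dual wavelength pair, with ratio difference remaining accurate over the tested range. I would scan the product alone at 80 µg/mL, expecting about 2 µg/mL of apparent vericiguat, then choose a pair that brings this to zero or simply use ratio difference.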